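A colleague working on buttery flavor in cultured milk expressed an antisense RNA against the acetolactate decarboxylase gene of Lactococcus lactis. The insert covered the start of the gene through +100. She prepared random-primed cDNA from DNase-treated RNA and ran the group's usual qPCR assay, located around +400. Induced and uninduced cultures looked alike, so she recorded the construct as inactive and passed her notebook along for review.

A qPCR signal describes only the stretch of RNA between and including its primer sites. Antisense pairing can remove the beginning of a message while leaving the rest nearly untouched, so an unchanged signal at +400 does not justify the word "inactive."

She should retest the same cDNA with a forward primer around +20 and a reverse around +175. Because one lies under the antisense and the other beyond it, the product depends on an intact target site. Moving both under the antisense would let the construct and its RNA supply template.

For each location, she should compute ΔΔCt as induced minus uninduced target-minus-reference Ct and report its own remaining fraction, 2^(−ΔΔCt). The new pair should also be checked on pure plasmid and on empty-vector cultures with and without inducer.

Local depletion is sparsely documented, with conflicting results, and may not occur in Lactococcus. Comparing the two locations will tell her. Should both stay level while antisense is demonstrably present, she should measure decarboxylase activity, because translation could still be inhibited.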